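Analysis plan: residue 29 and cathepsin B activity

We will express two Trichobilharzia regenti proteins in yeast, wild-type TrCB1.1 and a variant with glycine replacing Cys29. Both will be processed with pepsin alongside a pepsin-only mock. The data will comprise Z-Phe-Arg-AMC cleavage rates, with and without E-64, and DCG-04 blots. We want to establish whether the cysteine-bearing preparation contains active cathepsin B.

Requiring E-64 sensitivity misleads when the inactive paralog TrCB1.6 has its cysteine restored. That enzyme is unstable and partly resistant, so its rescue is judged against the matched inactive parent. Our cysteine-bearing protein is wild-type TrCB1.1, a naturally active enzyme for which inhibition and probe labeling are both valid tests. The standard criteria therefore apply. We will accept the preparation as active cathepsin B if its cleavage rate exceeds the controls, E-64 essentially abolishes that cleavage, and DCG-04 labels the protein.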